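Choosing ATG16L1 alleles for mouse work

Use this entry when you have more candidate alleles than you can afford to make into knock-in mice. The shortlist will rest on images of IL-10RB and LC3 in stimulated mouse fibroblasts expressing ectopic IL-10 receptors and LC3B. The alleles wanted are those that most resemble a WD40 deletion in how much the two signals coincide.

1. Pretreat every line, including full-length and deletion controls, with bafilomycin A1. With IL-10 alone, even full-length cells show barely any overlap, so harmless alleles could look defective.
2. Add IL-10 with the drug still present. Overlap becomes substantial with full-length ATG16L1 and is lower with the deletion.
3. Score the LC3-positive fraction of receptor vesicles as "overlap under bafilomycin", since it describes treated cells.
4. Once your dose and timing separate the controls, calculate (variant − deletion)/(full-length − deletion) and shortlist the alleles nearest zero.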